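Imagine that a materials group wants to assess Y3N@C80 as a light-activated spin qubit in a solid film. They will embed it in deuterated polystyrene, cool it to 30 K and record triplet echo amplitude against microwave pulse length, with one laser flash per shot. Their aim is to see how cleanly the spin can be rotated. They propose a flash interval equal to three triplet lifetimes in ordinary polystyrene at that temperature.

Question 1. Why is the proposed interval a poor choice?

It already leaves about 5% of the triplets alive at the next flash, so the shots do not start from a fresh state. A deuterated host may make this worse. In frozen toluene at 20 K, deuteration appears to extend this triplet's life by about a third. The effect is not established in polystyrene, so the default is to remeasure whenever the spacing is below about ten lifetimes.

Question 2. How should the group find the lifetime?

They should use the deuterated film itself at 30 K and track the echo for about five expected lifetimes after the flash. They should fit the slow tail for τ, allowing for any earlier spin relaxation, and halve the laser rate until both τ and the echo per shot settle.

Question 3. If τ came out at 0.20 s, what rate should they use?

Five lifetimes leaves exp(−5), or less than 1%, of the triplets. They should space the flashes at least 1.0 s apart and record the spin rotations at 1 Hz or slower.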